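Making a cell produce something has consequences, whatever that something is. Think of flies engineered to overexpress an enzyme in their clock cells. Their balance of daytime and nighttime activity shifts relative to their parents'. But an irrelevant protein can shift it too, perhaps by burdening protein maintenance, and the parents cannot reveal that.

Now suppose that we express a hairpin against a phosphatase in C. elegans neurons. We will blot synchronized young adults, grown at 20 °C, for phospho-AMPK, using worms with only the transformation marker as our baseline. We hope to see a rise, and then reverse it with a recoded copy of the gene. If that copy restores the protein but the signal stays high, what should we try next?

Notice that our baseline animals are spared the production altogether, just like those parental flies. Any general cost of making a hairpin would be booked to the phosphatase, and restoring the phosphatase would leave that cost in place. We could spend months rebuilding a perfectly good rescue construct.

In Drosophila neurons, driving a hairpin with no target can raise head phospho-AMPK two- to threefold, and a second gene-specific hairpin can simply repeat the artifact. For worms, that is only grounds for suspicion. So next, express a hairpin matching nothing in these animals, with the same promoter, marker and copy number. Blot all the strains together. If it raises the signal as much as the knockdown does, you have no evidence of a specific effect. Credit the phosphatase only with a clear excess over that strain.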